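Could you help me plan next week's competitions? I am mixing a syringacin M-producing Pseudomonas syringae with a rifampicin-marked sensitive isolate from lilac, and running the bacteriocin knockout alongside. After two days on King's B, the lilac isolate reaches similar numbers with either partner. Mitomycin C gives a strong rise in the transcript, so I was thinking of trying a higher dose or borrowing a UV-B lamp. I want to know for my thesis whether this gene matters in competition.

I would work on release first. You already have transcription, but this bacteriocin has no known lysis gene and is probably staying in the cells. Drying lets it out, and the effect shows once the survivors grow back.

Adjust washed cultures to OD600 0.01 and make both 1:1 mixtures. Put 5 µL on 6 mm paper discs on King's B topped with 0.5% agar containing 1 mM CaCl₂. Give them 16 hours at 28°C.

Now seal the discs, in an open dish, inside a box containing saturated MgCl₂ for four hours at room temperature, leaving some of each mixture undried. Without rinsing, return them to fresh overlay plates at 28°C, and count both strains 48 hours after spotting.

Your readout is log10(lilac CFU with knockout / lilac CFU with producer), which should be positive only for dried discs. Use spares to confirm that drying kills about 99% of producers and that the knockout rebounds equally well. Adjust the drying time if killing is far off.

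Support comes from just one strain pair, so if nothing appears, blot cell-free washes for tagged bacteriocin.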